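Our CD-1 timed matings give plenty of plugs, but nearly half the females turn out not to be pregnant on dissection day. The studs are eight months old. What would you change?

I'd bring in younger studs, and check your records to see which males to replace first. CD-1 males can be fertile at eight months, but they often get heavy and decline around then, and a plug only proves mating. With this strain I'd expect roughly 80 to 90% of plugged females to be pregnant.

The quickest test is to tally plugs and pregnancies by male. If failures cluster, retire those animals. If they're spread evenly, run a few males aged 10 to 16 weeks alongside the old ones, using the same batch of females. House studs singly, give new ones a practice mating, and rest them for two or three days after each plug.

If young males do no better, look at the females. Use them at about 8 to 14 weeks, avoid overweight ones, and let new arrivals settle for a week or two. Pick those in proestrus or estrus, with a swollen, pink, moist vaginal opening. Soiled male bedding added three days before pairing helps bring them into cycle. Pair late in the afternoon, check early the next morning, and record whether each plug is firm and deep or small and doubtful.

The other candidate is early pregnancy loss. Keep plugged females in stable groups, away from unfamiliar males and their bedding, and minimize handling for the first five days. Ask the facility about vibration, building work or lights coming on at night. The uterus helps here: resorption sites indicate loss after implantation, while a thin, smooth uterus points to failed fertilization or implantation.

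In the meantime, weigh females on plug day and again before dissection. A gain of about 2 to 3 g by E8.5 to E10.5 suggests pregnancy, and palpation is useful from around E12.5. Those that aren't pregnant can be paired again about two weeks after the plug, once pseudopregnancy ends. For a deadline, ordering timed-pregnant CD-1s will cover the gap.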